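Blisters can appear on a living HeLa cell within an hour of adding the stain SiR-actin with verapamil, a drug meant to improve labelling. The stain probably stabilises the filaments that shape the cell. Anyone measuring outlines is then partly measuring the staining procedure.

An antibody used to mark secretion from endothelial cells creates a subtler problem. It traps the emerging cargo. Alone it changes little, but alongside actin disruption it makes granules fuse together extensively, probably by delaying membrane recovery. Both labels act on working structures, and their effects depend on what else is present.

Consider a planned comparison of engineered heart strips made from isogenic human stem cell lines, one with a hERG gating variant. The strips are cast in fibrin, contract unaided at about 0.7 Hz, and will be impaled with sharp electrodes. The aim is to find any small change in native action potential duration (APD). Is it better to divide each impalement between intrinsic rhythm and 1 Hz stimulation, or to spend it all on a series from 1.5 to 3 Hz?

The rate series keeps the tissue under external control throughout. Whenever a procedure interacts with the variable being tested, applying it equally to all groups still leaves a bias. Here the stimulus is the label, and genotype is its possible partner. Whereas the antibody exaggerates an effect, pacing can diminish one in small cardiomyocyte clusters, probably by starting beats before late-diastolic voltages diverge. Fast pacing also sheds long-APD preparations. Strips may behave likewise, making an active variant appear silent, but that remains a suspicion.

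The divided recording tests it and is preferable. Collect two minutes of intrinsic activity first, and measure APD, take-off voltage and maximum upstroke velocity over at least ten beats. Compare strips of similar cycle length. Then pace at 1 Hz for about a minute and measure again, noting failures to capture. If masking occurs, the genotypes should differ more in APD and take-off voltage before stimulation than during it.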